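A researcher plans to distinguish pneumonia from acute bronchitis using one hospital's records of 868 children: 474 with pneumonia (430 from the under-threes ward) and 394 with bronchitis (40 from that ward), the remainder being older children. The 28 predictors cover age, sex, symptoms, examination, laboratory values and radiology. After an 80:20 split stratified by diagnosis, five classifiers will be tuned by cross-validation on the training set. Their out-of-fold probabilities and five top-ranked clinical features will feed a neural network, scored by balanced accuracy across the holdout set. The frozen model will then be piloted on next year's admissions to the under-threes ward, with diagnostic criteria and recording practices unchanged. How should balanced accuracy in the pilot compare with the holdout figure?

A classifier learns whatever separates the diagnoses in its training data, and balanced accuracy averages its sensitivity and specificity. That average is unaffected by a simple change in prevalence, but it does change if the kinds of patient within each diagnosis change.

Could the pooled score hide weak performance in one age group? That would require age to be closely tied to diagnosis, and here it is. Pneumonia accounts for 430 of 470 children on the under-threes ward, about 91%, but only 44 of 398 older children, about 11%. A rule that labelled every under-three as pneumonia and everyone else as bronchitis would have 91% sensitivity and 90% specificity, giving about 90% balanced accuracy without examining anyone. On the under-threes ward, the same rule would have 100% sensitivity and zero specificity, scoring 50%.

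The real model has age as an input and will be rewarded for leaning on it. The holdout shares the same association, so it will not expose this. Only about eight of its roughly 79 bronchitis cases will be under three, and the model could miss all eight while still showing nearly 90% specificity. In the pilot, children like those eight will determine half the score.

Balanced accuracy should therefore be lower in the pilot, probably substantially, mainly because young children with bronchitis will be labelled as having pneumonia. Radiology and laboratory findings may keep it well above chance, but the pooled figure cannot tell us how far. Unchanged diagnostic criteria and recording practices do not prevent this drop.

Before freezing the model, the researcher should compare it with an age-only baseline and estimate performance within the under-threes, using nested cross-validation to make use of the few bronchitis cases. The decision threshold should be chosen for that ward, ideally after collecting more such cases, and the ward-specific estimate should be the pilot's benchmark.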